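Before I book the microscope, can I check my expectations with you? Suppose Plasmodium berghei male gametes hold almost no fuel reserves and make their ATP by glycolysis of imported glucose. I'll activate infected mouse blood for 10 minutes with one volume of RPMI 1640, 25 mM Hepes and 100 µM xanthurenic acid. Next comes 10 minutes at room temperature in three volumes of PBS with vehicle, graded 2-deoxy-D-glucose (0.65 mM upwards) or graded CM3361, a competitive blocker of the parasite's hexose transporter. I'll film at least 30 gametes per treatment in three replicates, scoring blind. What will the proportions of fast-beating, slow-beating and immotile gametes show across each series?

Dynein burns ATP continuously, so a gamete without reserves should slow soon after its glucose supply falters. CM3361 blocks entry, while 2-deoxyglucose competes with glucose and consumes ATP as it is phosphorylated. RPMI has about 11 mM glucose and blood somewhat less, so your dilution leaves roughly 2 mM for both to compete against.

I'd therefore expect mostly fast beaters in vehicle, then a dose-dependent fall in that class in both series. Slow beaters should rise at intermediate doses, and immotile gametes should dominate once inhibition is strong. At 0.65 mM, deoxyglucose is still outnumbered, so its effect should be partial at most.

Could high doses simply be toxic? Millimolar deoxyglucose adds little to roughly 300 mOsm of medium. CM3361 has a greasy chain that might disturb membranes at very high concentrations, but that would only add immotile cells where fuel starvation already predicts them, leaving the trend unchanged. Ten minutes should be ample for ATP to fall, and because activation comes first, you'll be scoring effects on gametes that have largely already formed.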